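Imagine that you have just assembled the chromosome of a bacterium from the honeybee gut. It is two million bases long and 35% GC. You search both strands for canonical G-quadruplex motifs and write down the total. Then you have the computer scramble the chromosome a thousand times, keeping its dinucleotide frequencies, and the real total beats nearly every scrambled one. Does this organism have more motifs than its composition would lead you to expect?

That depends on how far you let the bases travel. Low-GC chromosomes often contain G-rich neighborhoods, a kilobase or longer, and chance motifs become much commoner as guanine rises. Your scrambling demolished those neighborhoods, making the real total easy to call exceptional. So scramble again, a thousand times, keeping dinucleotides but holding every base inside its own 1-kb window. Join the windows in order and count as before. Claim enrichment only if the real total still stands out. In genomes like this one, expect the excess to vanish more often than it survives.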